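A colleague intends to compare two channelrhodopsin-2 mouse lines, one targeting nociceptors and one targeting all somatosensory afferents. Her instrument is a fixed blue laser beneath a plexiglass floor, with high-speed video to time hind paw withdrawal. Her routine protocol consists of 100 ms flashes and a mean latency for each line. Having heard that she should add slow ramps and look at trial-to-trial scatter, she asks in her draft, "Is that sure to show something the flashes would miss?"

For these lines, expect it to, although no single cohort is guaranteed. They differ only modestly under pulses. Under 15 s ramps, nociceptor-targeted mice withdraw early and consistently, while all-afferent mice withdraw much later on some trials. That scatter lies mostly within animals, so the draft's line means would hide it. Its cause is unresolved, but the test is useful regardless. My recommendation is to keep the flashes, add seven 15 s ramps per mouse, and compare each waveform's per-mouse median latency and coefficient of variation (standard deviation divided by mean) between lines.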